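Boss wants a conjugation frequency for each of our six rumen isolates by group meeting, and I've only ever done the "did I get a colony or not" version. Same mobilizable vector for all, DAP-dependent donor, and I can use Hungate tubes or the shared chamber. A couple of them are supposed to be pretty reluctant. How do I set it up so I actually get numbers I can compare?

Run one standardized filter mating for all six and report transconjugants per recipient CFU recovered at the end. I'd use the chamber, since plating dilutions is much easier than making roll tubes.

- Prereduce plates and diluent for at least a day, and check that your antibiotic stops each isolate.
- Grow everything to mid-log, wash the donor free of antibiotic, and mix about 10^8 cells of each partner. OD alone won't match different species, so count the inputs.
- Mate on filters over one shared medium with 0.3 mM DAP, for about 18 hours at 37 to 39°C.
- Resuspend in 1 mL, wash, and plate dilutions without DAP, using antibiotic for transconjugants and none for total recipients.
- Include donor-only and recipient-only controls, and confirm a few colonies per isolate by PCR.

Aim for three independent cultures each, with all six isolates in every run, and plot individual frequencies on a log scale with the geometric mean. If time is short, one complete run labelled preliminary is still useful.

For reluctant isolates, pool several identical filters and plate all the remaining suspension after sampling for recipient counts. If nothing grows, report the frequency as below the detection limit, which is one divided by the number of recipients plated on selection.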